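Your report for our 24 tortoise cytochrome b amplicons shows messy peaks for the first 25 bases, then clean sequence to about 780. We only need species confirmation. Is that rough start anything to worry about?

No, that's normal for Sanger sequencing. The first 20 to 40 bases usually resolve poorly, and roughly 750 clean bases of cytochrome b is plenty for species confirmation, so there is no need to rerun anything.

1. Trim the rough start and the tail beyond about 780, keeping bases at Q20 or better, and remove any primer sequence.
2. Run the reads through NCBI BLAST. Look for about 98 to 100 percent identity over nearly the full length, with a clear gap to the next species, preferably against vouchered references.
3. Translate with the vertebrate mitochondrial code to check for internal stops, which would suggest a miscalled base or a nuclear copy.

Cytochrome b only identifies the maternal line, so any suspected hybrids would need a nuclear marker too.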